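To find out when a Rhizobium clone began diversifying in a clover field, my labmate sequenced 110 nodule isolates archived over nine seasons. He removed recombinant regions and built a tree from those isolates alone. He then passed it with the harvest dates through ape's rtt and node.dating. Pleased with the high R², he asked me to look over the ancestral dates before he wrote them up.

The root came from rtt alone, and node.dating simply accepted it. Root-to-tip regression disregards the ancestry that isolates share, so it can root a perfectly clocklike tree wrongly, forcing branches into durations that their substitutions contradict. A high R² does not exclude this, and knowing the true rate would not cure it.

I asked him to let the dating fit find the root. He should multiply per-site branch lengths by alignment length, run BactDating's `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, compare the placements, and test the new fit with DiagnoDating before quoting any years.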